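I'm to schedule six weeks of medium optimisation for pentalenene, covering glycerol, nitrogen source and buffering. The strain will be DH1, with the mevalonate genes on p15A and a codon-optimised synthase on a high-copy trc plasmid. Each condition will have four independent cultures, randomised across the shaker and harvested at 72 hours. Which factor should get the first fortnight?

Shaker position would be most people's worry, but randomisation covers it. My concern is that I'd be tuning the inputs to a chain without knowing whether its final link can handle more. If it can't, improvements in supply barely show, especially when the stalled intermediate inhibits earlier reactions.

Here the synthase may leave FPP unconsumed, probably slowing mevalonate kinase. I could dismiss useful media and then have to repeat the whole series in a better strain.

So the first fortnight goes to the promoter, since trc can undersupply synthase despite the copy number and codons. I'll put the synthase under T7 on a ColE1-type plasmid, obtain DH1(DE3), and keep the upstream genes moderate under lacUV5. I'll compare T7 with trc in that host at several IPTG levels, sampling daily for three days. I expect about three times the pentalenene, and will book the medium trials with the winning strain for the remaining four weeks.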